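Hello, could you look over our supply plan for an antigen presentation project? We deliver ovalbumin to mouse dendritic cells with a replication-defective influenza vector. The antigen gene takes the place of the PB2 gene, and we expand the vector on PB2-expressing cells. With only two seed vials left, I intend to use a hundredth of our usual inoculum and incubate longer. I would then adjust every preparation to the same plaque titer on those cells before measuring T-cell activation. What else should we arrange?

Before committing those vials, find out whether the smaller inoculum preserves antigen delivery. Your producer cells provide PB2, which leaves the vector with no need for the ovalbumin segment. Particles without it can still make plaques and hemagglutinate. In a sparsely infected culture they can breed true for several rounds, whereas co-infection would return the segment to their progeny. Equal plaque doses could therefore contain very unequal amounts of antigen gene.

I would spend one aliquot on small cultures at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. Follow each over time and take it at its own plaque maximum, before activity fades.

Next, extract RNA from the released particles. Quantify the antigen segment by RT-qPCR with a primer crossing the vector–insert junction, along with segments 5 and 8. Divide the antigen count by the average of those two. If 5 and 8 stay in step while this quotient shrinks, segment loss is the likely explanation. Use replicates, as differences of around half can be assay noise in both qPCR and plaque counts. Also examine every segment for fresh deletions by RT-PCR, remembering that normal bands say nothing about how many particles lack one.

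The most important comparison is in your dendritic cells, which do not supply PB2. Titrate each preparation down until T-cell activation is well below its plateau, and compare them there. A saturating dose could conceal a large deficit.

Choose the condition with the best presentation, provided the RNA and plaque results together support it. Do not simply take the most RNA, because some may sit in inactive particles. Requalify when you replace the seed or enlarge the culture.

I would expect 0.01 to be a reasonable first try. However, I am extrapolating from sparse evidence on interfering particles, in which the missing segment was only inferred. Repeat your preferred condition independently before relying on it.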